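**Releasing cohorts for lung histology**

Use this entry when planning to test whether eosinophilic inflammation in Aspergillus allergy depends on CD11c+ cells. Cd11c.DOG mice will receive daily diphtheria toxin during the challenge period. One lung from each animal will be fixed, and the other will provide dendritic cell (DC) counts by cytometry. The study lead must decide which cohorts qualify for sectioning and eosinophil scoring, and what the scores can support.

Lung DC totals arise by adding conventional and CD64+ inflammatory DCs together. Under this treatment the former fall and the latter rise, so demanding a lower total would reject cohorts in which the toxin worked.

1. **Include equally challenged, toxin-treated wild types.** They control for both inflammation and toxin exposure.
2. **Exclude macrophages by MerTK and Siglec-F.** Excluding all CD64+ cells would also remove the expanding DCs.
3. **Divide MHCII+CD11c+ cells into XCR1+ cDC1s, CD11b+Mgl2+ cDC2s and CD64+ DCs.** Record numbers and proportions beside totals, because this exposes the hidden losses.
4. **Confirm loss of cDC1s, plasmacytoid DCs and alveolar macrophages.** These show toxin activity, whereas interstitial macrophages persist.
5. **Attribute reduced eosinophilia to the depletion as a whole.** Several populations change together, so no single subset can be credited.

Hold a cohort for toxin, dosing and genotype checks if cDC1s and alveolar macrophages persist. Release it if conventional subsets fall, and record any CD64+ gain alongside that loss.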